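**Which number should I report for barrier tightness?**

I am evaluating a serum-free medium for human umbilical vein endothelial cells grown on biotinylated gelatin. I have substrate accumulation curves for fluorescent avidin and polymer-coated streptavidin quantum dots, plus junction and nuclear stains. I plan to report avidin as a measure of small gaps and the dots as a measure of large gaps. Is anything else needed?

**Best answer:** First overlay each tracer's deposits on your stains to assign its route. Border lines and corner spots indicate junctions, whereas a diffuse footprint suggests passage through cells. Diameter predicts permeability only among probes taking the same path.

Streptavidin dots seem to cross cell bodies, and at rest their apparent permeability can be roughly quadruple avidin's. Your plan could therefore report large gaps that do not exist. Probe those with phycoerythrin-NeutrAvidin instead. Evidence across cell types is thin, so also remove your cells to check that the dots reached the gelatin.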